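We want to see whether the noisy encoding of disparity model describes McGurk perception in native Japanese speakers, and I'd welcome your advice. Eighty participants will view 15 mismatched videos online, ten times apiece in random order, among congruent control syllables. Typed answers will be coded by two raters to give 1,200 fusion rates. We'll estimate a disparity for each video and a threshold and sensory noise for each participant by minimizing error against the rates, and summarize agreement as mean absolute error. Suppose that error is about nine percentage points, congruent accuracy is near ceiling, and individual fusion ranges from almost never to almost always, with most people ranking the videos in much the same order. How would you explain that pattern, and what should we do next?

Let's imagine that our conclusion turns out wrong despite excellent congruent accuracy, and work backwards. The last step is the fit, where we might have mistaken flexibility for explanation. We have 15 disparities and 160 participant parameters, so about 175 parameters for 1,200 rates, or seven observations each. A rough degrees-of-freedom correction raises nine points of error to ten or eleven on fresh data. For overfitting to overturn the result, that error would have to approach what we get from participant averages alone. This is unlikely when every disparity is informed by 80 people and the shared ranking is visible in the raw responses. Ten trials also produce about twelve points of mean absolute sampling error at 50% fusion, falling to zero at the extremes, so nine is plausible for a good model.

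One step further back, we have the responses themselves. Congruent trials can be answered by ear, so someone who looks away could pass them and never fuse. Conversely, an ambiguous soundtrack could be misheard as the fusion syllable without any visual help. Either might affect a few people or clips, but would have to be widespread to generate the whole graded pattern. We also expect real variation in McGurk susceptibility, so we have little reason to prefer that explanation.

We can therefore read the result as the model describing these Japanese speakers well. Videos differ in audiovisual disparity, which gives the common ordering. People differ in how much disparity they will fuse, which gives the wide range, and sensory noise makes responses near threshold variable. Next, we should predict held-out trials against a participant-average baseline, and retest a subset with new videos, adding auditory-only trials and a visual attention check. That would show whether the thresholds are stable traits that carry over to other stimuli.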